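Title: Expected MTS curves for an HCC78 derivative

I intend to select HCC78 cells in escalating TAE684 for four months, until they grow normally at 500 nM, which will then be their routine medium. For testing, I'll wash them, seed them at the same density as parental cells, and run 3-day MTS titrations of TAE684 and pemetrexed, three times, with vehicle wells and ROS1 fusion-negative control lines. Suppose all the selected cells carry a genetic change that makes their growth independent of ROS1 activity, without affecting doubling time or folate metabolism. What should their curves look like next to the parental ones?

The selected cells will come straight out of 500 nM TAE684, and continuous exposure can sustain a reversible tolerance that resembles stable resistance. That would matter if their survival depended on an adaptation that fades without drug. Here, however, every cell carries a genetic change that removes its need for ROS1, and that will persist through washing and a three-day assay. Any added tolerance would push in the same direction, so it doesn't alter the prediction.

The TAE684 curve should shift strongly to the right. Parental cells will lose signal at submicromolar concentrations, while the derivative should stay near its vehicle value through at least 500 nM. It should resemble the fusion-negative lines, declining only at higher concentrations, probably in the micromolar range, where other kinases are inhibited.

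The pemetrexed curves should essentially overlap, with similar IC50 values and plateaus. Pemetrexed inhibits folate-dependent nucleotide synthesis, and both lines have the same folate metabolism and will undergo the same number of divisions. Expect resistance to TAE684 with unchanged pemetrexed sensitivity.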